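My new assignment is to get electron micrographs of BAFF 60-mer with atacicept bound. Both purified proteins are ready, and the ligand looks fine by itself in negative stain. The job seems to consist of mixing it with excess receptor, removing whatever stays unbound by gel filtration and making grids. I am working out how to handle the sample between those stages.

My habit would be to incubate on ice and load the cold-spun supernatant, but that could discard nearly everything I want. This complex falls out of solution when chilled and returns as intact particles when warmed, so a heavy deposit does not prove irreversible crosslinking. I will first cool and rewarm an aliquot. Provided it clears, I will harvest the cold pellet, dissolve it at room temperature and keep the column and fractions at that temperature too. Then I will check for both proteins on a gel and compare the particles with uncoated BAFF.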